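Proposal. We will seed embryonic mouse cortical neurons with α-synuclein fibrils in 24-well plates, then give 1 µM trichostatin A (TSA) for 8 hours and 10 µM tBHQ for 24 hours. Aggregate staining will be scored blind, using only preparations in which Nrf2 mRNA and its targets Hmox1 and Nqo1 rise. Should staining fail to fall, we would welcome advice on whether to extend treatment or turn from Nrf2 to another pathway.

Review. Most readers would suspect that TSA had left the Nrf2 gene silent, but your inclusion rule disposes of that.

My concern is that the drug used to switch on the defence is also a stressor. When a tool has a second action that pushes the endpoint the opposite way, pathway markers can look excellent while the benefit disappears, because they register only part of what the tool does.

From about 10 µM, tBHQ induces the stress gene Jun in these neurons independently of Nrf2 and begins to kill them. Since oxidative stress encourages aggregation, it may undo whatever Nrf2 achieves. That explanation is unproven, but your pairing can indeed induce targets without appreciably lowering α-synuclein. Longer exposure risks more injury, and moving on would discard a pathway that works.

Your fallback should be a different activator, ideally selected before you start. Titrate CDDO-TFEA at 5, 50 and 250 nM against tBHQ at 1, 10 and 50 µM for 8 hours. Gauge Nrf2 activation by Srxn1 in astrocytes, which need no de-repression. At doses giving equal induction, compare Jun in astrocyte-free neurons, and survival at 24–48 hours. Expect 250 nM CDDO-TFEA to match 50 µM tBHQ without either harm. If your cells agree, repeat the seeded experiment with TSA followed by that dose, which should roughly halve aggregate staining.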